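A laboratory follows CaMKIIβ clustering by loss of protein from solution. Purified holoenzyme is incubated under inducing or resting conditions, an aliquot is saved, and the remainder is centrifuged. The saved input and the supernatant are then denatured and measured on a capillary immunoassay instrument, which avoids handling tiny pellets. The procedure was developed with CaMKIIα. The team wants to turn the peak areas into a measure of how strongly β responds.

Let T be the input signal and S the supernatant signal at equal dilution. Provided that little protein sticks to the tube, the sedimented fraction is F = 1 − S/T.

Suppose induction puts a fraction x into clusters. The spin removes clustered enzyme with probability q and free enzyme with probability r. Then F(resting) = r and F(induced) = xq + (1 − x)r, so their difference is x(q − r).

Clustering is thus visible only when q clearly exceeds r, whatever the detector. At 16,000 × g this holds for α. For β, whose clusters are probably smaller or less dense, q is small and the difference nearly vanishes. More force raises q, and the resting sample measures the accompanying rise in r.

Accordingly, remove existing aggregates from the stock at 100,000 × g for 45 min at 4 °C. After incubation, centrifuge equal volumes of both reactions at 100,000 × g for 30 min at 4 °C. Report both F values and their ratio.

These settings do not guarantee q = 1, so the difference may understate x. If r approaches 1, the signal disappears again, and you should recheck the stock and shorten the spin.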